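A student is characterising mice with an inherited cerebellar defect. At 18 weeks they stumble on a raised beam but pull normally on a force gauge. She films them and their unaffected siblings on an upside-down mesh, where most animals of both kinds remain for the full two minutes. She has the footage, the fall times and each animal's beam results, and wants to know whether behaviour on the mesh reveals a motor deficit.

Question 1. One mouse repeatedly hangs by its forepaws and climbs on, while another keeps its hindpaws planted and often stops. Which is more likely to be affected?

The second is more likely to be affected. Giving up hindlimb support probably takes ability, and healthy mice can do it much more often. Marking it as failed grip would favour the ataxic animal, while fall times at the ceiling would distinguish neither.

Question 2. What should a blinded scorer record?

The scorer should count hindlimb releases as provisionally positive, apart from missed grasps and slips that end the trial. Pause number and total paused time count as negative. Because pauses are often shorter than three seconds, a minimum near one second should be piloted and fixed. Scores are divided by hanging time if that varies much.

Question 3. How can she test this interpretation, given that evidence for it is sparse?

She can calculate Spearman correlations with beam missteps inside each genotype, since pooling could create an association from the group difference alone. Releases should accompany fewer missteps, and pauses more. Releases that accompany stumbling or early falls need reconsidering.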